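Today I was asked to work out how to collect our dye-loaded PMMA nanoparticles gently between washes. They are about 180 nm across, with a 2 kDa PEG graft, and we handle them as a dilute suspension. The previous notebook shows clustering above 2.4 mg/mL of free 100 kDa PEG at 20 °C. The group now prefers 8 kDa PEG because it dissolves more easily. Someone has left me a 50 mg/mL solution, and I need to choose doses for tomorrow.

My first instinct is to scale the old dose. The hard-sphere attraction, 2πRnδ², would raise it about 1.5-fold, to under 4 mg/mL. Overlap scaling would raise it sevenfold, to about 17 mg/mL. But neither accounts for the graft. Short coils may slip into it, and its soft repulsion may cover most of their range of attraction. That mechanism is unproven, but the working rule for PEG-grafted latex is to allow 40–50 times the long-chain dose.

That gives me 2.4 × 40 = 96 to 2.4 × 50 = 120 mg/mL. The ratio is the same by mass or by monomer, so I have nothing else to convert. It also puts me well beyond overlap for 8 kDa PEG, around 50 mg/mL, where I cannot trust dilute formulas anyway.

The solution I was left gives only 25 mg/mL after 1:1 mixing, so I would probably see nothing in any tube. I will make 360 mg/mL instead, which lets me reach 180 mg/mL.

I will set up final doses of 0, 50, 75, 100, 125, 150 and 180 mg/mL. Every tube will have the particle concentration we actually use in the washes, since that shifts onset too. They will all stay near 20 °C so that temperature does not muddy the comparison.

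I should look for sediment soon after mixing. Short chains tend to produce quick bulk separation, so hunting for the slowly growing strings typical of long PEG would be the wrong readout. Once a tube responds, I will fill in smaller steps below it. If none does, I will go higher.

Finally, I will dilute the sediment well below onset and check that it redisperses, as depletion flocs should. The rule has slender support, and only for polystyrene, so I will not give anyone a PMMA dose until I have seen these tubes.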